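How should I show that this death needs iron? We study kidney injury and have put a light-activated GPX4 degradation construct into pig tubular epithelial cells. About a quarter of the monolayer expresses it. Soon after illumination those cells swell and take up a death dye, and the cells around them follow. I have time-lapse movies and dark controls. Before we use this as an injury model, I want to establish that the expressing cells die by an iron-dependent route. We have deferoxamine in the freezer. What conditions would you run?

Make your main test a chelator that crosses membranes, such as 2,2′-bipyridyl. Deferoxamine (DFO) mostly binds iron in the medium and enters lysosomes only slowly, by endocytosis. After rapid GPX4 loss, the expressing cells probably die using iron already inside them. DFO can therefore save their neighbors while they die as usual, and hours of pretreatment do not reliably help. You could wrongly conclude that iron is dispensable.

1. Dissolve bipyridyl in DMSO at 15.6 mg/mL, which is 100 mM. Dilute it 1:1000 for 100 µM, and give control wells 0.1% DMSO.
2. Try it in the dark to see how long your cells tolerate it. If it is toxic, shorten the movie or reduce the dose.
3. Add it before the light and leave it in. Start with a lead of 30–60 minutes, although the best timing is unknown.
4. Include wells with 3–5 µM ferrostatin-1, since bipyridyl binds other metals too. This also goes in before the light, or it may protect only neighbors.
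5. Use 100 µM DFO in separate wells if you want to know whether spread needs extracellular iron.
6. Mark expressing cells before illumination, because their fluorescent tag will be degraded.
7. Plot percent death over time separately for expressing cells and neighbors, and compare areas under the curves. Pooling them can disguise blocked spread as partial rescue.
8. Verify that GPX4 still disappears under chelation, and illuminate a construct lacking the degron to measure phototoxicity.

If bipyridyl rescues the expressing cells, that supports iron dependence even if DFO does nothing for them.

The evidence for this difference is narrow, results vary between labs, and the iron's location is inferred from permeability. Run the two chelators side by side to see whether it holds in pig cells.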